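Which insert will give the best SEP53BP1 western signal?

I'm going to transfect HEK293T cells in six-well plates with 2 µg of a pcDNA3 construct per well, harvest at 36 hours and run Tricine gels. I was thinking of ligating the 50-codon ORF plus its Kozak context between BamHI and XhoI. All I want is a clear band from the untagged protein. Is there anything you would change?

Yes, extend the insert at its 5′ end. Yours will be transcribed abundantly, but it gives no detectable SEP53BP1 in those cells.

Take the V3 transcript's leader, roughly 400 nucleotides, and keep it joined to the ORF as it is naturally. Mutate its two upstream AUGs to GCG, preserve the microprotein's start, and clone that entire piece.

This outperforms the bare ORF, the short vector leader, the unmutated native leader and truncated versions. It also beats an unrelated AUG-free leader of comparable length and GC content, so the native sequence itself matters, although how it works is still unresolved.

On your first gel, include empty vector and a start-codon mutant to identify the band. If you also want a cell-free product as a size marker, make a separate template with a short leader, because the long one reduces yield in extract. For your six-well transfections, go with the full V3 leader carrying both GCG substitutions.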